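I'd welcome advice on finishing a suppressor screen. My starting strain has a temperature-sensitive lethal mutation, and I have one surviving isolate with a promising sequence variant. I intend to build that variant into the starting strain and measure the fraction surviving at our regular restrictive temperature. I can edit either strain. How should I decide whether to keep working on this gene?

Don't reject it on that assay, because a rebuilt suppressor can look nearly inactive there. Test it slightly cooler too, with the starting strain alongside at both temperatures. Half a degree can reveal rescue in C. elegans, though that comes from one allele, so check your own system. Keep the gene if your rebuilt strain clearly outperforms the starting strain at either temperature. If it doesn't, revert the variant in your isolate and compare with the unreverted isolate at the regular temperature. Continue if rescue vanishes or clearly drops, and otherwise move on.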